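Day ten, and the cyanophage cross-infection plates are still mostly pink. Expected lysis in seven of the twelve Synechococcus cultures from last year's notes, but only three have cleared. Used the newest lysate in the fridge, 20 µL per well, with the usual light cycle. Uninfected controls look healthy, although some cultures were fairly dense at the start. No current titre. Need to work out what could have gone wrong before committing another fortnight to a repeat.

My best bet is too few infective phage per cell, from a weak lysate meeting dense cultures. Three clearing means something is still active, but I can't call the other four resistant yet. In order of likelihood:

1. The lysate was weak or has decayed. I need a titre on its usual host, by plaque assay or dilution to extinction, and fresh stock if it's low.
2. The cultures were too old. Cells near stationary phase lyse poorly, so I'll check whether the four failures were the dense ones and start fresh transfers today.
3. The newest lysate was grown on a different host, which can shift its range through methylation or selection. I'll compare its label with last year's notes and, if so, regrow older stock on the original host.
4. The cultures have changed or been mixed up. If good lysate still fails, I'll go back to archived strains.

Today I can compare phycoerythrin fluorescence against the controls, since pink wells can hide partial lysis, and then keep the plates a few more days.

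Before a full repeat, I'll run the four failures and the usual host in exponential growth against tenfold dilutions of this lysate, plus last year's if any remains, reading daily. That gives a titre and separates the causes in one go. Then I'll repeat at matched densities and an MOI of about 0.1 to 1.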